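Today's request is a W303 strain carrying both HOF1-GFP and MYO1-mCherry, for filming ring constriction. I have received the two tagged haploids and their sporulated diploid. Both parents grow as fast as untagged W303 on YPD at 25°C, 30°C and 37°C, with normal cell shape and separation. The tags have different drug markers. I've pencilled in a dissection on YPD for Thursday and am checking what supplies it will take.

Would this cross need synthetic plates? That applies when W303 has lost Hof1 function, since deletion spores fail on rich medium at 25°C while most survive on synthetic glucose. My HOF1 allele is a tag, and its carrier divides normally on YPD even when warm, so that sensitivity is absent.

Thursday's plan stands. I'll dissect about twenty tetrads on YPD, incubate at 30°C for two or three days, and replica plate for both drug markers. I'll check doubly resistant segregants for both fluorescent signals and freeze a few.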